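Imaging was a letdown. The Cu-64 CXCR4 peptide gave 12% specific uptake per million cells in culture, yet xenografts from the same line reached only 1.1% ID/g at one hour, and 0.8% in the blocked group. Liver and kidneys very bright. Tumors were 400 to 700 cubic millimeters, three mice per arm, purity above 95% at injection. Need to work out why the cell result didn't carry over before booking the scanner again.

The likeliest explanation is that the liver and kidneys took the tracer before much reached the tumor, which a dish cannot predict. Kidney signal is expected for a peptide. Bright liver suggests copper loss, especially with DOTA, or uptake of a cationic or lipophilic peptide, although mouse CXCR4 can contribute. Purity at injection says nothing about stability in vivo.

The other main candidate is the tumor itself. CXCR4 expression can fall in xenografts, and at 400 to 700 cubic millimeters necrosis may dilute uptake. With three mice per arm, 1.1 versus 0.8 doesn't establish specific binding.

Start with any saved tumors, using H&E and CXCR4 staining, or preferably flow on fresh tissue beside cultured cells. Then run radio-HPLC on plasma and liver extracts 15 to 60 minutes after injection, counting the protein pellet too. Copper loss calls for NODAGA or a sarcophagine, while intact tracer in liver calls for a more hydrophilic, less cationic design. Also calculate the injected peptide mass today. Around a nanomole can partly self-block, so aim for 0.1 nmol or less.

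Before rescanning, do a biodistribution at one and four hours with five mice per group and tumors of 150 to 300 cubic millimeters, blocking with AMD3100 at about 5 mg/kg subcutaneously. If it stays ambiguous, good Ga-68 pentixafor uptake in the same model would put the fault with your tracer.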